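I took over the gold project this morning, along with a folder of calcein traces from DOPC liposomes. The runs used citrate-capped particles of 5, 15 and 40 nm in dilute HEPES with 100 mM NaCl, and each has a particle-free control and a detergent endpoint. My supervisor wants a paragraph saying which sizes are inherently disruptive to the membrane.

Can these traces support the word "inherently"? Every cuvette that contained gold also contained salt. The controls tell me what salt does alone, but nothing tells me what gold does alone. That matters because citrate gold can attach to these membranes and deform them with hardly any dye loss, yet trigger rapid release once NaCl is present.

So I need to swap the salt for sucrose. I'll measure the calcein solution's osmolarity, match both media to it, and keep HEPES and pH constant. One liposome preparation will supply every size in both media at a fixed particle-to-lipid ratio. Each medium gets its own blank for calculating 100 × (F − Fblank)/(FTriton − Fblank).

Could sugar simply shield the bilayer? I'll also omit both osmolytes, with a blank for osmotic leakage.

Any size that releases dye only in saline gets described as causing salt-dependent leakage. Direct evidence for the salt effect is narrow, so I can't assume all three behave alike. Nor will I claim a mechanism, since bilayer stiffening and particle aggregation both remain possible.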